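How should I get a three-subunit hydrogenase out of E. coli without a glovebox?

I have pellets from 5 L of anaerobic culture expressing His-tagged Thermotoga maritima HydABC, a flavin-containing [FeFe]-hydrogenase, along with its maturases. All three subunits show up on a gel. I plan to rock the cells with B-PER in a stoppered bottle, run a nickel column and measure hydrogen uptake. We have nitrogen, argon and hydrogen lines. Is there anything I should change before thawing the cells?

Change the lysis to sonication in buffer containing dithiothreitol (DTT) and flavin mononucleotide (FMN). A stoppered bottle feels safer, but detergent cocktails can leave a multisubunit hydrogenase purifiable with only a few percent of the activity you could have had. Your gas lines can give enough protection to recover active enzyme after sonication.

1. Saturate every buffer with nitrogen. Flush the pellets, suspension and extract with argon.
2. Resuspend in 50 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN. Add lysozyme and DNase I.
3. Sonicate at about 20% amplitude, 5 seconds on and 5 seconds off, for 20 minutes of pulses over 40 minutes. Keep the tip submerged, blanket with argon and stay below 10 °C using ice water. Probes differ, so stop when released protein or activity levels off.
4. Spin in sealed tubes at 20,000 × g for 20 minutes at 4 °C. Load promptly onto nickel resin equilibrated in the same buffer without FMN, then wash and elute.
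5. Measure activity per milligram in both extract and eluate. Follow benzyl viologen reduction at 578 nm and 37 °C in hydrogen-saturated buffer, starting with about 20 µg of purified enzyme. Use nitrogen-saturated buffer as the control.
6. Confirm by measuring hydrogen evolution from reduced methyl viologen. Neither dye demonstrates activity with physiological partners.

Some other [FeFe]-hydrogenases reportedly lose activity faster without fresh dithionite. Check that your resin tolerates it, then compare buffers with and without 3 mM.

The evidence for this choice comes from one enzyme, and detergent damage, oxidation and flavin loss are all possible explanations. Adopt the buffer along with the sonication. If you still want B-PER, first split a pellet and compare specific activities with matched additives.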